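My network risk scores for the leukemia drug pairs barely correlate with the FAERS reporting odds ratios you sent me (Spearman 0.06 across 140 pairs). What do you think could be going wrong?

My best bet is that the two numbers measure different things. FAERS odds ratios reflect prescribing and reporting as well as toxicity, so even a useful network score may correlate poorly. With 140 pairs, your interval is roughly -0.11 to 0.22, and wider if many share drugs.

I would check these in order.

1. The endpoints may be mismatched. Compare each organ's score with the matching MedDRA group. If you predict excess combination toxicity, use an interaction measure such as Omega, since a pair's odds ratio includes both single-drug effects.
2. Leukemia itself may dominate the reports, particularly cytopenias and infections. Recompute against a leukemia-only background, and try hepatic events first, then cardiac.
3. Sparse counts may make the ratios unstable. Deduplicate cases, merge brand and generic names, and require at least five reports per pair and event.
4. The network score may mostly reflect target count or degree. If it correlates with either, normalize against matched random targets.
5. If you use shortest paths, closeness may not mean risk, since synergistic pairs without warnings tend to lie near both cancer and toxicity genes. This is uncertain in leukemia, so check whether your score tracks disease proximity. If so, try random walk propagation followed by enrichment, though cardiac and nerve scores can still mislead.

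The quickest way to separate these is to test known single-drug signals, such as ponatinib with arterial occlusion and vincristine with neuropathy. Whichever measure misses them needs attention first. If both recover them but the pairs still disagree, validate against grade 3 or higher event rates from trials, which have real denominators.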